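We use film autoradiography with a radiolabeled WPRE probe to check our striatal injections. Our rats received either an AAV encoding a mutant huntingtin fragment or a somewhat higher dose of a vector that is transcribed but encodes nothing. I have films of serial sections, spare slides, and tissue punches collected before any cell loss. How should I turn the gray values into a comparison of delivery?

Gray values would probably understate your control's delivery. Non-coding RNA tends to stay in puncta while coding RNA fills cells, so expect lighter control films despite the extra dose and any huntingtin-related neuron loss.

Instead, divide the labeled territory within the striatum by total striatal area across sections, exposing long enough to distinguish faint label from uninjected tissue. Quantify vector DNA in your early punches for the numerical comparison. Support for this pattern is slim, and film cannot resolve puncta, so check spare slides with a cellular-resolution assay.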